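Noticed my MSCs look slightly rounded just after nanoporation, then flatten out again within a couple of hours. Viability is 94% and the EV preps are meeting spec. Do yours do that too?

I don't have cultures of my own, but brief rounding after nanoporation is a normal response for MSCs. The pulse lets ions and water cross the membrane and temporarily loosens the actin cytoskeleton and adhesions, so the cells pull in, then spread again as they recover.

With flattening inside a couple of hours, 94% viability and EV preps meeting spec, I wouldn't change anything. Just handle them gently while they're rounded, adding warm medium down the side and skipping unnecessary washes, since they detach more easily then.

It's worth saving a photo just after pulsing and another at two hours on your next run. That gives you a baseline if they ever stay rounded overnight or start lifting, when I'd check passage number, buffer and pulse settings.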